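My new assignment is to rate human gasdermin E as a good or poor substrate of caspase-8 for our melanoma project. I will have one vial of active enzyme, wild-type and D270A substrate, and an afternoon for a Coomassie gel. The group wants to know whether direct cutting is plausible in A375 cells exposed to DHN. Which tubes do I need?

Above all, I need reactions at pH 6.5 beside those at pH 7.4. This pair reacts weakly in standard buffer and considerably better in mild acid, and DHN acidifies our cells. With only neutral tubes, I could get perfect controls and still underrate the substrate.

I will use 2 µM gasdermin E with or without 100 nM enzyme, comparing fractions cleaved at 0, 30 and 120 minutes on a single gel. The acidic set also gets D270A and caspase-inhibitor controls, both of which should lack the fragment. I will give the group a rating for each pH.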